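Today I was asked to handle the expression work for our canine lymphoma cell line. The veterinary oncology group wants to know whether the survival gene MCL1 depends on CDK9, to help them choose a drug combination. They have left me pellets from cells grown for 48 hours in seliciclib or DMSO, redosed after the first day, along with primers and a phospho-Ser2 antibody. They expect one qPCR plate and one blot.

I should repeat the treatment with harvests at 2, 4, 8, 24 and 48 hours, measuring both MCL1 and phospho-Ser2 against matched DMSO cultures. With this kind of inhibitor, MCL1 mRNA in human cancer cells can dip within hours and be back within a day while phosphorylation stays down. Even a convincing blot at 48 hours could therefore accompany a misleading qPCR result. I do not know whether dog cells do this, so I have to look.

I will normalise phospho-Ser2 to total polymerase II, check loading, and divide treated by control. The first harvest with a ratio well under one gives me the direction for MCL1. If the ratio drifts back up, inhibition itself may be fading despite the second dose. I will probe CDK9 too, although a flat band would not exclude adaptation.

Seliciclib also inhibits CDK2, so a claim of dependence needs a CDK9 knockdown with protein loss confirmed. The existing pellets can show only what prolonged treatment does, including any compensation.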